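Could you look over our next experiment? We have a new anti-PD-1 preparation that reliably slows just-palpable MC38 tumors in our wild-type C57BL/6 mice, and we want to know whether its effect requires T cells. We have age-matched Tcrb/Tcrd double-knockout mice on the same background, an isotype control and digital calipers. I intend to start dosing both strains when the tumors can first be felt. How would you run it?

Go ahead with anti-PD-1 alone at first palpability, using the ordinary four-arm comparison.

Early treatment can mislead when the question concerns reduced T-cell numbers. Even severely depleted mice retain functional cells that may handle a small immunogenic tumor, and exposing their deficit can take larger tumors or prior chemoradiotherapy. Your double knockouts make neither alpha-beta nor gamma-delta T cells. There is no residual pool to sustain a response, so radiation and cisplatin would only complicate your question.

1. Confirm the genotypes, and verify the absence of T cells by flow cytometry on blood. Match the strains for sex and housing.
2. Choose group sizes from the variability in your existing growth curves, with enough power to detect a difference in treatment effect between strains.
3. Inject MC38 subcutaneously at your established dose, using one cell preparation for all mice.
4. As each tumor becomes palpable, randomize the mouse within its strain to anti-PD-1 or isotype. Record the starting volume, since tumors may appear sooner in knockouts.
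5. Follow your working schedule, for example three intraperitoneal doses of 10 mg/kg, three days apart.
6. Have someone blinded to group measure tumors three times weekly until the approved humane endpoint. Calculate volume as length × width²/2.
7. Fit a mixed model to log volume, accounting for repeated measurements, and test strain × treatment × time. Report each strain's benefit against its own isotype arm, with confidence intervals.

MC38 responsiveness varies between laboratories, so check that the concurrent wild-type mice show your usual response. If they do, and the knockouts lose that benefit, conclude that the effect requires T cells in this model. If the knockouts also benefit, recheck the animals and the preparation before proposing a T-cell-independent action.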